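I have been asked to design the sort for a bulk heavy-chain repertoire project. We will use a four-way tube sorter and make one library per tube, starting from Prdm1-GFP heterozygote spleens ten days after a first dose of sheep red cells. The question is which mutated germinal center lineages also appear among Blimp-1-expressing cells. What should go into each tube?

With pooled cells, I cannot repair a gate afterward. If I require GL7, I lose mutated GFP-bright cells that have little or none, probably because they shed it while differentiating. If I ignore GL7, I let in GL7-negative dim cells, which are mostly unmutated and would dilute the libraries.

So I will start from B220-positive, IgD-low, CD95-positive cells and display GL7 against GFP, with wild-type germinal center cells fixing the GFP threshold. Three tubes will take GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. The fourth will take GFP-negative germinal center cells as my mutated reference. A second pass can collect follicular cells for background and the uncertain GL7-low dim cells on their own.

GL7-negative dim cells go to waste, along with B220-intermediate, CD138-positive plasma cells, also largely unmutated now. I won't reject on CD138 alone, since that costs wanted cells.

This layout is workable, though a gain in yield or purity is unproven. I will record each tube's count and give the GL7-poor bright cells their own library.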